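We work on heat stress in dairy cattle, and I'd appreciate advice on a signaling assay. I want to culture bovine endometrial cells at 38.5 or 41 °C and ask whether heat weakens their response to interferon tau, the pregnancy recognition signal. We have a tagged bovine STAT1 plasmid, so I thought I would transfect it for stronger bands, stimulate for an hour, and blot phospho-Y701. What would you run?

I would start with the cells' own STAT1. At each temperature, blot untransfected cultures with and without interferon tau for phospho-Y701 and total STAT1, so you can distinguish less protein from less phosphorylation.

Stronger bands could mislead you. Transfected STAT1 can carry Y701 phosphate without stimulation, even without the receptor subunit IFNAR1, and this could hide an effect of heat. Whether bovine cells do it is an open question. It is known from unquantified blots in a single mouse fibroblast setting, whereas STAT1-GFP tracks signaling in human U3A cells.

If the endogenous signal is too faint, pilot the construct at 38.5 °C beside untransfected and control-plasmid cultures, each with and without interferon. Add IFNAR1-knockout cells if available. A resting band there that requires the STAT1 plasmid is independent of that receptor.

You need a quiet baseline and an obvious rise. Without them, try expression nearer native levels and rerun the pilot, as the background might persist. Take the plasmid into the heat experiment only if it passes. Otherwise, optimize endogenous detection.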